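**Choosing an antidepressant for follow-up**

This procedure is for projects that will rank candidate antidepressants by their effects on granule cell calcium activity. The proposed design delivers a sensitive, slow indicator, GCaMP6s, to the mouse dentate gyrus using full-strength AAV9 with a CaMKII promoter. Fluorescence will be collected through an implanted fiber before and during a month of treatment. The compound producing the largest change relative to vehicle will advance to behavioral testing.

A quick ranking could reward a compound for altering seizures, which this indicator dose itself causes.

1. Substitute GCaMP6f, or dilute the GCaMP6s virus 1:50 to about 2 × 10^11 vg/mL and inject 200 nL. Either nearly eliminates seizures in unimplanted mice.
2. Check that fiber signals remain usable, since both changes can weaken them.
3. Record 24–48 hours of video, EEG and EMG weekly in the first implanted mice, from week 2 through at least week 10, because implanted animals can seize early.
4. Analyze affected mice separately, and rank compounds only once the preparation passes these checks.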